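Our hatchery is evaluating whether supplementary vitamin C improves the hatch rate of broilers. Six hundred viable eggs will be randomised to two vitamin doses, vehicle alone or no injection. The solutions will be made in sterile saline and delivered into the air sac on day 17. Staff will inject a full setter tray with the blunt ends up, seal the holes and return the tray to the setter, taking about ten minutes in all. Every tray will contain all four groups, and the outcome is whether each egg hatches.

Time spent upright is a concern when DMSO is placed in the air sac at around day 4. The small embryo then floats just below the concentrated solvent, and practical experience suggests sealing and laying down each egg immediately. Here the vehicle is saline, and by day 17 the embryo fills most of the shell. There is neither a concentrated solvent nor an early embryo floating beneath it. Staff will inject and seal by tray as proposed, keeping the normal blunt-end-up position until transfer to the hatcher.

At transfer, eggs will go into labelled compartments so that their group and tray remain known. Hatching will be analysed by logistic regression, with treatment as the predictor and tray as a blocking factor. All randomised eggs will be included.

Each vitamin dose will be compared with saline, adjusting for the two comparisons, and reported as a difference in hatch percentage with a confidence interval. Comparing saline with uninjected eggs will estimate the effect of injection itself. No adjustment for standing time is planned.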